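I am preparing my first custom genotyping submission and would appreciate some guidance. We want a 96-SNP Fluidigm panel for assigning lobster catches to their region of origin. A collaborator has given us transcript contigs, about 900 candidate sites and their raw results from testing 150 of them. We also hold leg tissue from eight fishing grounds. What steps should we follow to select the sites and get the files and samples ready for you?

Start with your collaborator's 150 tested sites. Review the cluster plots, keep the clean, polymorphic ones, and use the rest to learn which read depths and allele counts predict success among the other 750. Favour sites that differ between regions, since lobster differentiation is usually weak.

Where an assay simply failed, another site on that contig, clear of the old primers, is probably as good as one on an untried contig. Put contigs with a monomorphic result last, since the same misleading reads may support their other sites. First check that the animals tested covered your regions, as a site fixed in one may vary in another.

Choose one SNP per contig, with at least 60 bases of reliable flank on each side. Align to a lobster genome to exclude intron boundaries, repeats and paralogues. I'd trial 192 assays on 40 to 50 animals per ground, choose the best 96, and measure assignment accuracy on a third of the animals held out from selection. If accuracy is poor, merge neighbouring grounds or screen more SNPs by sequencing.

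The submission goes to your genotyping facility, so get its template and requirements first. Expect to supply unique names and flanking sequences, with the target alleles in square brackets and neighbouring variants masked.

Extract from about 20 mg of leg muscle, trying a few samples per ground first. Aim for 20 µl at about 60 ng/µl by fluorometry, with A260/280 near 1.8, and request preamplification for weak or degraded DNA. Mix grounds across plates, include two blanks and two duplicates on each, and ship sealed and frozen with a plate map. Ask your collaborator for a few previously genotyped DNAs too, as they make ideal positive controls.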